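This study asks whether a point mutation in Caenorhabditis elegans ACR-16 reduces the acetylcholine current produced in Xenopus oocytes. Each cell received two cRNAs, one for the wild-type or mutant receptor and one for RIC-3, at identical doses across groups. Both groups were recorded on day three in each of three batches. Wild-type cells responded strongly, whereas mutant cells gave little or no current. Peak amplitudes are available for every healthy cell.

We will compare mutant and wild-type amplitudes directly within each batch, which is the appropriate analysis here. A missing current can mislead when several candidate helpers are injected together, because they may interfere and conceal a rescue. Such experiments call for testing the helpers separately. These cells received RIC-3 as their only helper, with equal RNA loads, so there is no pool to separate. We will include healthy nonresponders, estimate the difference with a confidence interval that accounts for batch, and attribute any reduction to the mutation under these expression conditions.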